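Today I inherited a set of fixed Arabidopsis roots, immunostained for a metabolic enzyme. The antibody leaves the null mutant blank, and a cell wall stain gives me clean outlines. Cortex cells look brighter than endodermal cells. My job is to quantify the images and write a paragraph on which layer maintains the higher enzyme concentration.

If I rushed to write "higher in cortex," I could be mistaking easier detection for more enzyme. The blank mutant cannot tell me whether the epitope is equally accessible in both layers. I need to co-stain several roots with an independent antibody against another region, then calculate the background-subtracted cortex-to-endodermis ratio for each antibody. If the ratios point the same way and differ little relative to the effect, the claim gains support. If they conflict, I will seek an endogenously tagged line. Meanwhile, my paragraph will describe staining intensity only.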